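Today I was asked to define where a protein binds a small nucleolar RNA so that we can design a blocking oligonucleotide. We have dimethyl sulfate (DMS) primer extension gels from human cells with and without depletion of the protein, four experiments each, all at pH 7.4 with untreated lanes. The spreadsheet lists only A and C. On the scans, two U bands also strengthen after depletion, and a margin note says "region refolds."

Those U bands belong back in the profile before I choose a target. They could be pseudouridines, apparently more DMS-reactive than plain U, simply uncovered when the protein leaves. Omitting them could lose part of the footprint, and refolding is unproven. Experience elsewhere is mixed, so I'll check using DMS-free RNA: react it with the carbodiimide CMCT, remove ordinary G and U adducts with alkali, then map stops against a no-CMCT lane. Persistent stops would support pseudouridine. Changes averaging at least 1.5-fold will guide targeting, though they won't prove direct contact.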